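In mice homozygous for a mutation whose protein is still made, a wild-type transgene can restore survival and apparent resting health yet fail lethally under acute ER stress. Treating these rescued, Cre-negative animals as wild type can cost you the control cohort or make you underestimate a phenotype.

This happens in eIF2α S51A homozygotes hemizygous for a floxed wild-type transgene. After 1 mg/kg intraperitoneal tunicamycin, they suffer extensive hepatocyte death and die within three days, whereas most heterozygous carriers survive. The transgene raises total liver eIF2α mRNA many times over, but protein by less than half. Too little wild-type protein is the likely explanation for the deaths, although uneven expression could instead leave some cells or tissues unrescued.

In general, resting health cannot establish full function under stress, and mRNA abundance cannot establish protein abundance. The lethality and its timing shouldn't be assumed for another transgene or stressor. With any similar untested rescue, however, include heterozygous controls by default. The same cross often supplies them, so they cost little.

1. Use Cre-negative heterozygous transgene carriers as stress controls. Add wild-type animals if the gene may be haploinsufficient.

2. Analyze rescued homozygotes separately, as possible partial loss-of-function mutants.

3. If you need rescued homozygotes as stress controls, first challenge a few alongside heterozygous carrier littermates. Follow weight, clinical signs and an injury marker such as ALT for the full planned duration, with humane endpoints. If they match, confirm this on your main readout. Recheck whenever the stressor, dose or duration changes.

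4. If homozygotes deteriorate before your planned collection, first try collecting earlier, starting at 24 hours or sooner for the tunicamycin challenge above. For later sampling, pilot a lower dose.

Rescued homozygotes of this line remain adequate controls for birth rate, and for survival and liver fibrosis on a regular diet for about a year. Rescued homozygotes are also the right comparator when you ask only what deleting the transgene in one tissue changes. If your conclusion requires a normal baseline under stress, use littermates with an endogenous wild-type allele unless the rescued homozygotes have matched them under that same challenge.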